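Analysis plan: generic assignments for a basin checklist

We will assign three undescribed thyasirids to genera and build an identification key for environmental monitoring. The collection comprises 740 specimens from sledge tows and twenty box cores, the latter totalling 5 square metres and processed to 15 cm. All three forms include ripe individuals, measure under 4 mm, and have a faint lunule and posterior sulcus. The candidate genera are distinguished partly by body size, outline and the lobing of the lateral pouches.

Search deep-digging, large-volume samples for bigger individuals of each form before assigning any genus. Weak shell features and simple pouches can belong to an early growth stage, even in animals already breeding. Our gear could have missed later stages at every station, so scoring this collection as fully grown risks wrong genera and a key that splits one species in two.

1. We will list sizes by gear, with penetration, sieved depth and area. By the 95% limit of 3/A, our cores cannot exclude 0.6 large animals per square metre, or more if they are patchy or below 15 cm.
2. Most effort will go into borrowing sediment-rich regional trawl lots and examining their large thyasirids, whatever the labels say.
3. Matches will rest on prodissoconch characters or DNA.
4. We will plot proportions against length and avoid treating any still-changing character as final.

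Evidence for missed adults is sparse, and these forms may truly be tiny. Unless suitable samples settle this, assignments will be provisional, and the key will state the lengths it covers, listing ripe sizes separately.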